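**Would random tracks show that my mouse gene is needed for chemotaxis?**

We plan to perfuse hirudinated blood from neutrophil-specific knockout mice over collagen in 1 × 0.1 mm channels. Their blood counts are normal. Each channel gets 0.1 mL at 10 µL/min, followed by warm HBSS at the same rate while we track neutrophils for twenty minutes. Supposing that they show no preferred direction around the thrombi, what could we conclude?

**Best answer**

Most readers will ask whether the mutants have too few platelets or neutrophils for the assay, but the normal counts answer that.

My concern is that the response is scored after its source has stopped being fed. Flow carries a soluble cue away, so the cue lasts only as long as it is replaced. Cells with nothing to follow look much like cells that cannot steer.

Your blood runs out at ten minutes, leaving the thrombi without new platelets for the whole movie. Platelet recruitment probably sustains the attractant, so you could blame the gene for a loss caused by HBSS. Random tracks alone would tell you little.

With human blood, healthy neutrophils head upstream around growing thrombi, but slow down and lose that bias after washout or when flow stops. I suspect the same in mice, though it needs checking. Label the blood directly and keep it running at your present rate, which gives 100 s⁻¹, for ten minutes of growth and twenty of tracking. Allow 0.3 mL per channel plus dead volume. Start with wild-type littermates, giving a separate channel the HBSS switch. If mice behave like humans, only the blood-fed channel should show upstream crawling. Once wild-type cells show that bias, test the knockouts under the same uninterrupted blood flow.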